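A clipped band near 33 kDa appears on blots of annexin A2 from endothelial cells grown in serum. Inhibiting the protease plasmin can leave it almost unchanged, because a second protease cuts nearby and yields a similar fragment. Plasmin seems irrelevant, yet preserving the protein requires blocking both.

Lamins offer another example. These proteins form a network at the edge of the nucleus, and many also carry a fatty tether to its membrane. The tether can hold a poorly assembling mutant there, making the mutation look harmless. In both cases, the measurement accepts either of two contributions without distinguishing them.

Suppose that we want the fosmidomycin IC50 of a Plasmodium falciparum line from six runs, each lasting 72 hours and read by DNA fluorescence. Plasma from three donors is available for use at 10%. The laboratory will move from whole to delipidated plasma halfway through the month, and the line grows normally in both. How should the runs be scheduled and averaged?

The supply of nutrients changes while a biosynthetic pathway is under attack, and any imported substitute will soften that attack. Parasite DNA corresponds to the band or the bright nuclear edge, isoprenoid synthesis to the disabled route, and prenol salvage to the second protease or tether. Early runs will show weaker inhibition than late ones, resembling drift, and their mean will describe neither medium.

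Plasma at only 10% protects the parasite, probably by providing geranylgeraniol, so expect delipidation to reduce the IC50 to about a third. Schedule three pairs, splitting each donor's plasma and running both portions together. Dialyse the extracted portion and supplement its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Report the media separately, and average the whole-to-delipidated ratios on a log scale. Unlike deleting a tether, extraction leaves some backup working, as does switching to lipid-rich albumin. A salvage-free value calls for a prenol kinase knockout.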